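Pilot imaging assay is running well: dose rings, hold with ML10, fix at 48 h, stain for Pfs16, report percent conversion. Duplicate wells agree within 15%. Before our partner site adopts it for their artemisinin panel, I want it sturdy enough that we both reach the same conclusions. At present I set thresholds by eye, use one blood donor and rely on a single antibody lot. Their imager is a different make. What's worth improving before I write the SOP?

First, change the endpoint you call conversion. After rings receive DHA, Pfs16 positivity can rise within that cycle without extra gametocytes developing, possibly because the drug switches on some gametocyte genes. Stalled asexuals can also pass a single-nucleus gate, while dead parasites distort the denominator. ML10, vehicle and antibody controls fix none of this, so both sites could agree and still be wrong.

How much this affects other lines and artemisinins is uncertain, so I would run vehicle and two DHA doses that most parasites survive in three independent experiments. After washout, hold half with ML10 and fix at 48 h. Put the rest into heparin at 20 U/mL, and count unmistakable stage II/III gametocytes on day 4, and again on day 6 to catch delay. Report gametocytaemia, and divide it by each arm's day 1 parasitaemia for conversion. Keep 48 h as a screen labelled "percent Pfs16-positive", with increases confirmed by morphology or an independent reporter such as gexp02.

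Then tighten these, in order:

- Replace thresholds by eye with a shared analysis pipeline and a rule based on each plate's controls, such as the 99.5th percentile of a non-gametocyte-producing line. Include that line with DHA to expose false positives, though a clean result doesn't replace confirmation. Raw intensity cutoffs won't transfer between imagers.
- Specify ring age within about 3 h, pulse length, washes, parasitaemia, haematocrit and medium. Use single-use DHA aliquots because it degrades quickly, and share a serum or Albumax lot because lipids shift conversion.
- Include vehicle, no-primary and induced controls on every plate. Progeny of choline-depleted cultures make a good positive.
- Score about 2,000 parasites per well in triplicate, which gives roughly 10% counting error per well at 5% conversion. Report parasites per red cell too.
- Reserve enough of your antibody lot for both sites, and compare replacements side by side.
- Try three donors, limit blood storage age, and always compare with vehicle in the same blood.

Before handover, image the same stained plate at both sites to isolate instrument differences, then independently run a small blinded panel from the same frozen parasite stock. Agree on acceptance criteria beforehand, for example matching calls and fold changes within 25%.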